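"The mutant sleeps normally, so the gene doesn't matter." That quick reading of the worm ceh-17 stock is wrong. Its total sleep around moulting looks ordinary because its genetic background conceals a shortfall, which emerges once the strain is crossed to wild type.

"These cells lack the human receptor, so any delivery is nonspecific." That can fail too. Hamster cells can show weak, blockable uptake of particles aimed at human EGFR, probably through their native version of the receptor. Both arguments assume that the host contributes nothing.

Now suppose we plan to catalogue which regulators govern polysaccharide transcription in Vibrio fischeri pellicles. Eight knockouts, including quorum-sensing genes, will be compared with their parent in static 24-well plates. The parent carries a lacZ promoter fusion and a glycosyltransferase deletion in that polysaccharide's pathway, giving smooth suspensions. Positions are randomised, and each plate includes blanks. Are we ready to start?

Notice that one modified parent speaks for the species. As with the worms and hamster cells, whatever is unusual about it will enter our conclusions unannounced. Here the oddity is a broken pathway, the very one whose promoter we are reading. Losing one quorum-sensing regulator about doubles activity in that setting, with negligible effect when the pathway works. We would list an important repressor on poor grounds. For other regulators, distortion in either direction is only a possibility, and needs testing.

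Before starting, then, make the knockouts in a matrix-producing reporter strain as well. Assay each alongside its parent, in both backgrounds, in the same static run. If homogenising leaves clumps, lyse thoroughly and normalise all samples to protein. Build the catalogue from the intact strains, and label effects confined to the smooth strains as background dependent once rebuilding confirms them.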